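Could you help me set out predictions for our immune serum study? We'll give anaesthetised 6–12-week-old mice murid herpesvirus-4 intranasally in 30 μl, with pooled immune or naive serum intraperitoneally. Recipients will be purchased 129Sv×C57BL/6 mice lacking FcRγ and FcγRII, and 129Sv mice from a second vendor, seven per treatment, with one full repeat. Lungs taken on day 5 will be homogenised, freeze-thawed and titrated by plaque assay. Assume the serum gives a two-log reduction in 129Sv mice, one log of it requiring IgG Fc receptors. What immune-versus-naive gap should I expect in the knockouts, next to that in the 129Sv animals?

Expect a gap of about one log in the knockouts, against two logs in the 129Sv mice, because the receptor-independent protection, including neutralisation, remains.

The different backgrounds and vendors could shift lung titres, but each strain has its own naive-serum control, so a baseline shift cancels. To mislead you, background would have to alter the fold protection from the same serum several-fold. That is unlikely with preformed antibody, partly shared ancestry and a day-5 harvest, before the recipients' own adaptive responses contribute much.

The prediction holds: roughly tenfold protection in knockouts and a hundredfold in 129Sv mice. Test that difference as a genotype-by-serum interaction on log titres across both runs.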